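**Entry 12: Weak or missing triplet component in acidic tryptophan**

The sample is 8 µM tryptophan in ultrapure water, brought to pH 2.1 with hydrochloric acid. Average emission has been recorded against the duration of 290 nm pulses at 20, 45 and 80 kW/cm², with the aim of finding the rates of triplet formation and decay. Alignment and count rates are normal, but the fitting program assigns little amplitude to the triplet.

**Probable cause.** Light appears to shift tryptophan towards a brighter protonation form. Without buffer, equilibrium returns about as slowly as the triplet decays, and the resulting gain in signal at 0.5–10 µs offsets the triplet's loss. A model containing only dark states cannot represent this, and longer averaging will not help.

**Remedy.**

1. Remake the sample with 0.477 g HEPES per 50 mL, giving 40 mM. Titrate to pH 2.1 with HCl before filling to the mark. The HEPES is there to accelerate proton exchange, so its normal buffering range does not matter.
2. At 80 kW/cm², compare several concentrations from zero to 40 mM. Any upturn should vanish, and the final curves should coincide.
3. Repeat all three irradiances at about 1% duty cycle, adding a deoxygenated sample for a larger triplet signal.
4. Fit the curves together with a triplet, a radical and a slower dark state.

**If intersystem crossing still seems slow.** Check the fluorescence lifetime entered. The cation's is about 1 ns, and using 3 ns lowers the fitted rate up to threefold.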